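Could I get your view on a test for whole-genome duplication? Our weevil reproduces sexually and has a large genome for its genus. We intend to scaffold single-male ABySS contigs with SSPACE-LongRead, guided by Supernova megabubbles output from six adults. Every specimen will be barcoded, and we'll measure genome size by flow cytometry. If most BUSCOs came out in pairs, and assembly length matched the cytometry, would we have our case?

A cryptic second species would be many reviewers' first thought, but barcoding each specimen addresses that. The harder problem is that you'd be looking for doubling with a tool that is already doubled. Whatever is represented twice in a guide can be represented twice in what's built from it.

Megabubbles output contains both haplotypes of phased regions, and this pipeline can turn them into separate loci, probably more so with pooled animals. You should expect many or most complete BUSCOs in pairs from an ordinary diploid, even with clean contigs. Cytometry wouldn't rescue the claim, because it includes repeats that don't assemble, and surplus alleles can make up the missing length. You could announce a duplication that never occurred.

Build instead on one pseudo-haplotype from a pseudohap2 export of one weevil. Inspect it for residual alleles using BUSCO duplication, half-depth regions and that individual's k-mer size estimate. Use Purge Haplotigs if warranted, then inspect again, retaining duplicates that depth supports. To test pairs from the original design, map raw reads to this nonredundant assembly and find each BUSCO's mean depth, with and without alignments of mapping quality zero. Divide the median for the formerly duplicated genes by that for the single-copy genes. A ratio near two supports real copies collapsed in the smaller assembly, while a ratio near one indicates artifacts.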